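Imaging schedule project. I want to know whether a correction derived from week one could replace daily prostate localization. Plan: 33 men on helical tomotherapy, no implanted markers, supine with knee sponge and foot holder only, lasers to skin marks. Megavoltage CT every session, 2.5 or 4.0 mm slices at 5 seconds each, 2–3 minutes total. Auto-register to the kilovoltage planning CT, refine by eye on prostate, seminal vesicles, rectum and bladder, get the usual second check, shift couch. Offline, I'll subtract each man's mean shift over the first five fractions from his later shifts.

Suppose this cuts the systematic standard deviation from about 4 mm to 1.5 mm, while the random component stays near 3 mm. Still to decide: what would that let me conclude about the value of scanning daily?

I picture the prostate arriving each day in a slightly different position, depending on rectal and bladder filling. During the scan, quiet supine breathing moves it roughly a millimetre, less than a slice thickness. Passing gas may spoil an occasional image, but routine failure would require repeated movements of several millimetres, which is unlikely.

The gland then waits through registration and treatment while the bladder fills and muscles relax, drifting perhaps another millimetre or two. Markerless matching adds uncertainty of roughly similar size. Both prevent daily guidance from being perfect, and matching noise contributes to the measured 3 mm. Still, even 1.5 mm of noise would leave about 2.6 mm of real daily variation.

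I'd conclude that week one removes most systematic error, while daily scanning still corrects substantial random error that no fixed offset can touch. The residual 1.5 mm is close to the 1.3 mm expected from averaging five observations with 3 mm scatter. Using 2.5 times the systematic deviation plus 0.7 times the random deviation, the rough setup margin falls from 12 mm to 6 mm. Dropping daily scans would require accepting that margin, assessed per axis and combined with other uncertainties. Tighter margins still favour daily imaging, although it cannot reduce them to zero.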